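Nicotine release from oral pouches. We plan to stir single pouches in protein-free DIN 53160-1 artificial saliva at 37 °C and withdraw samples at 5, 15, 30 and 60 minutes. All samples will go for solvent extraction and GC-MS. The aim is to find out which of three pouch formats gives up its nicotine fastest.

1. Use the saliva as specified. It causes trouble on primary oral epithelial monolayers in EpiLife, where it raises IL-8 without lowering viability. These samples never touch cells, so no cytokine blank is needed.
2. Prepare standards and an ordinary reagent blank in the same saliva, so that calibration matches the sample matrix.
3. Add internal standard before solvent extraction, to correct for handling losses.
4. Convert concentrations to cumulative mass released, including the nicotine removed in earlier samples, to avoid understating later points.
5. Plot release against time, and rank the formats from those curves.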